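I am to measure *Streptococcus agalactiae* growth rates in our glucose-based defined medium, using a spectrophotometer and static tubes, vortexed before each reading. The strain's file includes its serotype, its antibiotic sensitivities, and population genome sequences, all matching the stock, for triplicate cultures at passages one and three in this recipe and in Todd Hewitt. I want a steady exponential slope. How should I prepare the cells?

Settling chains would ordinarily make me distrust the densities, but vortexing resuspends them.

What gives me pause is that adapting cells means many generations in a lean medium before I measure anything. If a rare variant multiplies faster there, I end up timing its descendants. In this species, defined medium can enrich mutants of the fatty acid synthesis repressor FabT in one to three overnights, making wild-type growth look too good.

For that to trouble me, mutants would have to rise in this strain and this recipe over the passages I use. The sequences on file test exactly that, in replicate and on whole populations, and the cultures stay wild type.

Ordinary adaptation is therefore reasonable. I'll grow three colonies separately overnight in defined medium, dilute to an OD600 of about 0.05, and fit the stretch where log OD is linear.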